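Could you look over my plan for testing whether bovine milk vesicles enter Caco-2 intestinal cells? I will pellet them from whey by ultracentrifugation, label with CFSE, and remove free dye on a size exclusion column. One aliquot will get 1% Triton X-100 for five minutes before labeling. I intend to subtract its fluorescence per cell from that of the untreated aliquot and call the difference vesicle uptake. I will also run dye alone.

Hold off on the subtraction until you know the Triton aliquot is empty. Ultracentrifuged 231-Br breast cancer vesicles handled this way still give puncta on cells, without an evident fall in fluorescence, even when the dye control is low. Perhaps vesicles survive, or the dye marks protein aggregates. If milk preparations behave similarly, subtraction could wipe out the signal you want.

Divide one preparation into mock and Triton halves, then label and purify them alike. Compare the eluates by particle counts, fluorescence and electron microscopy. Put equal volumes on replicate Caco-2 wells, alongside buffer and dye alone, plus processed unconditioned medium if any culture medium is used in preparing your samples.

Should the Triton half stay bright, try a higher detergent-to-particle ratio and a longer incubation. That may or may not clear it, so repeat the measurements afterward.

Subtract only when the labeled particles have disappeared and those wells match dye alone. Otherwise, leave the values unsubtracted and describe them as cell-associated CFSE-labeled material until you have traced their source.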